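A standard laboratory stock has properties of its own, which can be mistaken for experimental effects. A protein made in E. coli, for example, is often assumed to carry no phosphate. Yet it can emerge phosphorylated, probably by bacterial kinases, and the enzyme being tested then gets credit for sites that it never touched.

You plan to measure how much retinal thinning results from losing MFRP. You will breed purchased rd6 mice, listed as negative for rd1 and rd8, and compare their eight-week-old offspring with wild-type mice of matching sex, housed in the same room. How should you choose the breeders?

This design also assigns everything it finds to one known factor, so any contribution from the stock will inflate that factor's effect.

| Protein experiment | Mouse experiment |
|---|---|
| Bacterial host | Purchased stock |
| Enzyme under test | MFRP loss |
| Phosphate already present | Second retinal mutation |
| False sites | Exaggerated thinning |

Existing phosphate can be measured and allowed for, but a second mutation should be bred out.

**Know:** Commercial rd6 colonies can carry Pde6b rd10 in exon 13, which rd1 assays miss. Homozygotes lose the outer nuclear layer by six weeks.

**Do:** Sequence that exon in every founder, and breed only rd6 homozygotes free of rd1, rd8 and rd10. Examine the first litters by optical coherence tomography at four and six weeks for unexpectedly thin or detached retinas.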